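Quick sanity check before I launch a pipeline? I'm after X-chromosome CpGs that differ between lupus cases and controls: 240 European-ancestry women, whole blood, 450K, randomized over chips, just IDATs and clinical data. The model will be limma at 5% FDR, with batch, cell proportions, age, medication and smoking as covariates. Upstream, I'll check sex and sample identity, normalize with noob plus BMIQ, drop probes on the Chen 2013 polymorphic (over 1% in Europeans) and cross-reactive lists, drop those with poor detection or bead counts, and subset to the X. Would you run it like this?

With only women in the study, you avoid the main difficulty of normalizing and modelling the X across sexes. Noob and BMIQ work within samples, and subsetting afterwards leaves BMIQ plenty of probes. Chip randomization and your covariates address the obvious technical and blood-composition differences, while the cross-reactive list deals with probes that also read autosomal sequence.

What could survive all that is a genotype difference posing as methylation. Lupus has X-linked risk haplotypes, including around IRAK1/MECP2 and TLR7, so allele frequencies can differ between your groups despite their shared ancestry. A variant at the CpG or extension base can shift beta values while passing detection and bead-count filters. You have no genotypes to expose that, and X inactivation can blur the familiar three-cluster pattern, so a lot rests on the polymorphic list.

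My concern is whether that list actually covers the X. Variant resources often handle sex chromosomes separately, and an annotation built from autosomal calls would remove thousands of probes while leaving your chromosome untouched. I can't confirm the coverage of your copy from here. Because you filter before subsetting, and combine two lists, the overall removal counts would look perfectly healthy either way. Limma's FDR wouldn't protect you, since the signal differences would be real and only their interpretation wrong.

Averaging over the active and inactive X is a lesser issue. It limits what you can say about mechanism, but it doesn't invalidate your stated goal of finding CpGs that differ between cases and controls.

Before launching, join the polymorphic list alone, after your European frequency cutoff, to the manifest and count its probes by chromosome. That takes a few minutes. If the X loses a fraction broadly comparable to the autosomes, allowing for its lower diversity, run the pipeline as written. If it has none or only a handful, add a mask built from European X-chromosome variant frequencies at the same cutoff, and then run it.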